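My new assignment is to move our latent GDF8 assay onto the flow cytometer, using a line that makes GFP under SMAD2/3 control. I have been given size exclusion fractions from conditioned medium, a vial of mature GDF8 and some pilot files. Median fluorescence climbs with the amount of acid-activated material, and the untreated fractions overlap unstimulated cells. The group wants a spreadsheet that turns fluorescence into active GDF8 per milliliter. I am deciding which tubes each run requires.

A SMAD2/3 reporter glows the same way for GDF8, activin and TGFβ. These fractions still contain host proteins, so an acid-activated contaminant could produce everything in the pilot files.

Every non-saturating dilution therefore needs a partner culture containing 100 nM GASP1 to block GDF8 selectively. My spreadsheet will convert both medians through the nonlinear standard curve, then compute (equivalents alone − equivalents with GASP1) × dilution. Its output will be called GASP1-sensitive GDF8 equivalents.

I also need matched fractions from an equal volume of empty-vector medium, equally concentrated. They and a buffer blank will share the sample's hour at pH 2.5 and its neutralization. A run passes if GASP1 silences comparable standard, the leftover signal resembles this mock, dilutions agree and standard spiked into activated mock reads back correctly. Samples with mostly leftover signal go back for purification. There is too little evidence to assume a fixed background.

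For confirmation without acid, I will add latent fractions to cells transfected the day before with the protease TLL2, alongside mock, GASP1 and TLL2-free controls. The two routes may activate different amounts.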